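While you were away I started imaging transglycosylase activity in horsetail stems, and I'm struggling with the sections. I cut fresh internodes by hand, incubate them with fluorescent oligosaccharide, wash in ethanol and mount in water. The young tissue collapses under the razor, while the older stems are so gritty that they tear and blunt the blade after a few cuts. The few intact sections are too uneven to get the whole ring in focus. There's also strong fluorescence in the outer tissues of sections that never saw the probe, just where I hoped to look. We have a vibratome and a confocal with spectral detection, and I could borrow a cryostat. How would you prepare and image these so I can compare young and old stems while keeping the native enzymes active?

I'd use the vibratome on fresh tissue for both ages, and separate probe from autofluorescence spectrally.

- Embed 5 mm lengths in 4 to 5% low-melting agarose at about 35°C, filling the central cavity to prevent collapse. Cut at 100 to 150 µm under cold buffer, with slow advance and high amplitude.
- The grit is silica, so move to fresh blade edge every few cuts, or use a sapphire blade. Split stubborn stems lengthwise.
- Incubate immediately with about 5 µM probe at pH 5.5 for one to two hours. Wash in ethanol containing 5% formic acid, which stops the reaction and removes chlorophyll, then thoroughly in water.
- Use a sulforhodamine probe if possible, exciting at 561 nm and collecting around 575 to 620 nm, between most wall and chlorophyll fluorescence. Unmix using the pure probe and unlabelled sections of each age.
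- Mount with a spacer and collect tiled z-stacks at 10× to capture the whole ring.

Keep thickness, timing and settings identical, use several stems per age, and include boiled sections with probe to reveal nonspecific binding. Measure summed projections, tissue by tissue.

If young stems still collapse, label short pieces first, then fix and cryosection at 20 to 30 µm. Take sections near the cut face, where the probe has penetrated, and treat old stems likewise.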